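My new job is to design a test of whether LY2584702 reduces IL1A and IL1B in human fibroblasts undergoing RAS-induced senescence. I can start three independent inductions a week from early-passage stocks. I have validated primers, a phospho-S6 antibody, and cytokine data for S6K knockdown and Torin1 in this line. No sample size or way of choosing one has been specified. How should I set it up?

All the numbers within reach describe interventions other than the one I'm testing. It's tempting to treat them as interchangeable once a pathway marker goes dark. But removing an enzyme, inhibiting it and inhibiting its upstream regulator each leave different things working, and a single marker can't display those differences.

If I adopted the knockdown or Torin1 figure on the strength of a phospho-S6 blot, I would overestimate the response and build an experiment too small to see it.

For this model, the specifics are known even though the mechanism isn't. Cytokines drop after knockdown of S6K1 or S6K2 alone, with phospho-S6 almost unchanged. Under LY2584702, phospho-S6 is suppressed and the two transcripts dip only slightly. I'll therefore design for a 20% reduction, which is my judgment and may still be generous. In cycles, that is δ = −log2(0.8), or 0.32.

I'll divide each pilot induction between vehicle and 2 µM drug, replaced every two days, and estimate the standard deviation s of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, I need roughly 9.5(s/δ)² + 3 pairs. An s of 0.3 would mean twelve, or four weeks of starts. Combined knockdown and 25 nM Torin1 will serve as positive controls, and I'll use phospho-S6 only to confirm that the drug is active.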